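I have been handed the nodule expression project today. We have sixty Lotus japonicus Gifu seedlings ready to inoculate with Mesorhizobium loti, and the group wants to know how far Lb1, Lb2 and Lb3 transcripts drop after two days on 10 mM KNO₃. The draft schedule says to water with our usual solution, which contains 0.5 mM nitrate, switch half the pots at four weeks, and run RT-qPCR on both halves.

What will I be dividing by? Plants nodulate well on our solution, but that tells me nothing about leghemoglobin expression. Two days at 0.5 mM can remove roughly a third to two thirds of these transcripts. If my controls have already lost half, a tenfold repression will look fivefold.

So I will use nitrogen-free Broughton and Dilworth medium from inoculation and let the nodules feed the plants. For the last two days of week four, I need four groups: no nitrate, 0.5 mM KNO₃, 10 mM KNO₃, and 10 mM KCl to check for salt effects. I will harvest them together and compare each with the first.

Each gene needs its own assay, with a primer in the 3′ untranslated region for Lb1 and in the 5′ untranslated region for Lb2. I will normalize efficiency-corrected quantities to the geometric mean of two stable references.

I cannot assume that four weeks on 0.5 mM acts like two days. If we want to interpret our older results, I should keep a fifth group on the usual solution throughout.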